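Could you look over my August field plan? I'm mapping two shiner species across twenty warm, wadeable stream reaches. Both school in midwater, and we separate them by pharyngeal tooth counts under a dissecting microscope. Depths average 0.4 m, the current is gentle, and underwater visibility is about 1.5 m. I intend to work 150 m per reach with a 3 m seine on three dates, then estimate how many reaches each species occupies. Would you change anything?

Keep the seine. I would question it if you were mapping open-water fish that could be identified underwater, because with more than about 1 m of visibility, snorkeling often finds those in reaches where a small net misses them. Your identifications depend on tooth counts, however. A snorkeler might see plenty of shiners without producing one usable record for either species, so you need specimens.

Go ahead with your three dates at baseflow. Spread the hauls through all wadeable habitat and keep effort consistent. Within your permit, retain fish from several hauls and schools, since the scarcer species may be mixed in with the commoner one. Label them by reach and date so that each visit has its own record, and note clarity, depth, velocity and temperature.

After the microscope work, fit an occupancy model with detection depending on species and those conditions. With per-visit detection p, three independent visits miss an occupied reach with probability (1 − p)^3. Check that value and its uncertainty for each shiner, and add a round if it is too high.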